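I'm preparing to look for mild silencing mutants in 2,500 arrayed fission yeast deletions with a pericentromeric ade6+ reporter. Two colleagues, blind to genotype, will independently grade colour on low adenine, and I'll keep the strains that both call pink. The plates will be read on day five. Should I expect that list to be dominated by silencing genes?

Observer bias would be the usual objection, and blind, independent grading deals with it.

But both observers will be reading the same stand-in for gene activity. When something else can nudge a stand-in, agreement confirms the nudge without identifying its source.

Your colleagues will probably agree on many mutants that just accumulate pigment differently, although nobody has established that explanation. Expect a long list with perhaps one known silencing gene in ten, and a misleading impression of reliability.

Have them grade colony size on PMG without adenine. Strong mutants turn up about equally either way, but for intermediate ones the sparse evidence gives growth a roughly fourfold advantage in the share of known genes. Allow about five days at 32°C, adjusting until sir2Δ is distinguishable from wild type. Use four grades (strong, intermediate, marginal and wild type) and shortlist the upper two in full. Pinkness should be neither a condition of entry nor a way in.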